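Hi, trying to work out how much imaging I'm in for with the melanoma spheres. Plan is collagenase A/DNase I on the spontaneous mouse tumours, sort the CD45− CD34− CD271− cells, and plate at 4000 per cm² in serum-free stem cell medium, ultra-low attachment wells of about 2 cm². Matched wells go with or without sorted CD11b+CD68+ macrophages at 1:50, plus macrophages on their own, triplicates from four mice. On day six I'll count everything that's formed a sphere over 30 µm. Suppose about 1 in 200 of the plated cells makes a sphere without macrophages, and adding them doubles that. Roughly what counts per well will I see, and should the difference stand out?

I'm picturing what a tumour cell goes through. It is digested out of its matrix, stained, kept waiting, pushed through a sorter and dropped into serum-free medium with nothing to grip. Many cells will die over the first day or so, but that loss is already included in your 1 in 200. A surviving founder needs roughly three or four divisions to exceed 30 µm, which is feasible in six days. The macrophages may dwindle too, but they are present while the founders are recovering and starting to divide.

What about its neighbours? A negative sort can let stromal cells through, although excluding CD34 removes most endothelial cells and some fibroblasts. The remainder find themselves without attachment or serum, which favours neither type. They also enter both sets of matched wells equally, so they would have to respond strongly to macrophages to create the difference. They might relay a signal, which matters for claiming a direct interaction, but they are unlikely to change these counts much.

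Could the macrophages themselves be counted? There are only 160 per well, and each qualifying clump would need roughly five to ten of them. Even complete clumping would fall short of 40 extra objects, and the macrophage-only wells will reveal any such tendency.

With 8000 cells per well, I expect about 40 spheres without macrophages, about 80 with them, and close to none with macrophages alone. Counting noise is roughly six and nine per well, respectively, giving an uncertainty of about six on a difference of 40 for each mouse's triplicates. The doubling should stand out when compared within each mouse. You are in for 36 wells, about 72 cm² of imaging and roughly 1400 to 1500 spheres.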